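A well of delivery particles can glow in an assay for tagged protein even when the particles carry no tag, possibly because their own proteins weakly activate the detection enzyme. A buffer blank misses this light, so the tag is overestimated, most seriously when it is scarce. In general, a blank that omits the whole preparation cannot isolate one of its properties.

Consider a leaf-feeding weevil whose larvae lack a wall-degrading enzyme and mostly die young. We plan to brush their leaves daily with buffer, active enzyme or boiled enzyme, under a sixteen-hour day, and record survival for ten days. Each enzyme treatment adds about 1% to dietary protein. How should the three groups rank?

Two treatments contain material that the third lacks altogether. Removing a material's special property leaves its ordinary effects intact, and these loom large when the baseline is low. Boiled enzyme corresponds to the untagged particles, and catalysis to the tag. The resemblance is one of design, however, and the reason to expect better survival comes from leaf beetles. When they cannot digest pectin, a trace of inactive protein partly rescues them, probably because it lies outside the walls that enclose leaf protein. The figure of 1% may therefore badly understate its worth, and active enzyme against buffer would overstate catalysis.

We should suspect that boiled enzyme will rank in the middle, although weevils need their own pilot. Confirm that it is inactive, and add a fourth group given the same mass of serum albumin. If protein itself helps, albumin should also beat buffer. Until pilot figures exist, size the groups assuming that both controls fall midway, and attribute to catalysis only the gap between active and boiled enzyme.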